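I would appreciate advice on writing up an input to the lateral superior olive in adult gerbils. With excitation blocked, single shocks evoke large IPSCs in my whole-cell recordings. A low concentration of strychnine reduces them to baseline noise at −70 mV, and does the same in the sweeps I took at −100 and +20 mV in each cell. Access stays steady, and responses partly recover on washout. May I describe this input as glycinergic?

Yes. A vanishing response can mislead when it is examined at just one voltage. GABA-A IPSCs sometimes reverse 10–15 mV negative to glycine IPSCs, and well below calculated ECl, so a real conductance might pass almost no current at −70 mV.

Your sweeps at −100 and +20 mV exclude that explanation. A component silent near −70 mV would have about 90 mV driving it at +20 mV, yet nothing appears. There is no second component whose slope needs measuring.

Proceed with the standard analysis:

1. Baseline-subtract and average each condition's traces.
2. Measure them over an identical window.
3. Calculate percentage block per cell as 100 × (1 − I_strychnine/I_control).
4. Show the washout and all three voltages.

Support for differing reversals is uneven across labs, and your depolarized traces are the direct check, so display them long enough to reveal any slow tail. Write that single shocks evoked glycinergic IPSCs with no GABA-A component detectable at the soma. Prolonged stimulation would need its own test.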